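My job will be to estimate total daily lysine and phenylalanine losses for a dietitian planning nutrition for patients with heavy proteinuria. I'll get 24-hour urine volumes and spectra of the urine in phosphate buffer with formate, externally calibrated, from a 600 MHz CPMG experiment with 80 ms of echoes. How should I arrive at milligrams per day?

I need the whole amount, yet the measurement favours molecules that tumble freely. Anything spending part of its time on a large carrier relaxes faster and is partly filtered away. These urines contain just such a carrier, albumin, so area times volume would understate excretion, probably most in the urines richest in protein.

With fast exchange, though, the lost area leaves a proportional broadening that I can measure. I'll record well-shimmed standards without protein, keeping buffer, temperature and apodization the same. From each metabolite's fitted half-height width I'll take away its standard width, and also formate's sample-minus-standard width to remove shimming. Calling what's left B, in Hz, the factor for these settings is about 1 + 0.567B. A clearly negative B will send me back to the fit or reference. I'll multiply each dilution-adjusted concentration by its own factor, then by daily volume and molar mass, and label the results linewidth-corrected estimates.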